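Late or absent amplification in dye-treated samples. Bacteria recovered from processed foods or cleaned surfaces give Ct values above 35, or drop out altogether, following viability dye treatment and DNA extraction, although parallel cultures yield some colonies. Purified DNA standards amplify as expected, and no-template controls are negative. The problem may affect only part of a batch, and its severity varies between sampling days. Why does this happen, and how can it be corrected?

The usual cause is too few viable cells reaching the PCR. A sample yielding a few colonies may supply less than one genome per reaction after extraction losses, so dropout is sporadic. Concentrate a larger sample, elute in 30 to 50 µL, and run triplicates, preferably with a multicopy target.

The dye may also enter cells that were injured by processing or sanitizers but can still recover on agar. Neutralize sanitizer at collection, omit enhancers, and titrate PMA down to 10 to 25 µM, checking that killed controls remain suppressed. A 30 to 60 minute recovery in nonselective broth can help, provided counts do not rise. The third possibility is inhibition by food or cleaning residues, which purified standards will not reveal. Wash the cells or use an inhibitor removal column.

To distinguish these, process an affected sample with and without dye, add an internal amplification control, and carry a known live-cell spike through in the same matrix. A delayed internal control indicates inhibition, while poor spike recovery without inhibition indicates processing losses. If both controls pass, late Cts in both portions suggest low input. Loss only with dye suggests injury when colony counts predict a detectable signal, and otherwise reflects proper removal of dead-cell DNA.

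Where numbers remain too low, enrich before testing and report presence or absence, or quantify by culture.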